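Dear student,

Read a size-exclusion trace hastily and you may count four subunits in a protein that has six. The column responds to shape and to subunits coming apart, as well as to mass, so a hexamer can emerge just where the published tetramer was expected.

Read an LC3B gel hastily and you may find product in a failed reaction. Joining this protein to lipid speeds it through the gel, but an unfinished, lipid-free form can keep pace with it. Neither instrument reserves a position for just one kind of molecule.

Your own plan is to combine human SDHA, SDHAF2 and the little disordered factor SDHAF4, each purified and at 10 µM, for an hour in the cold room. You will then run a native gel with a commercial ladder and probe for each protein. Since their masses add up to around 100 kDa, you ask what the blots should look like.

You would be translating a position into a composition, and that translation can have several answers, of which the anticipated one is easiest to accept. As on the column, apparent mass may be wrong: SDHA complexes containing SDHAF4 can run near 150 kDa. Disorder is the probable reason, though it supplies no correction factor. As in the LC3B reaction, something else can fill the expected spot: an SDHAF4 self-oligomer, alongside SDHA–SDHAF2. You may thus see all three proteins at 100 kDa, and dismiss the real complex above them as aggregate.

Other groups obtain different positions, so test this forecast. Give each protein its own dilution series, and run verified preparations of both SDHA pairs and the ternary complex beside your mixture. Keep the ternary one at 4 °C, as it loses SDHAF2 overnight at 25 °C. With membrane proteins, you would match detergent and lipid too. If the standards place bound SDHAF4 near 150 kDa, mark the lower band as probably SDHA–SDHAF2, and its SDHAF4 as independent oligomers.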